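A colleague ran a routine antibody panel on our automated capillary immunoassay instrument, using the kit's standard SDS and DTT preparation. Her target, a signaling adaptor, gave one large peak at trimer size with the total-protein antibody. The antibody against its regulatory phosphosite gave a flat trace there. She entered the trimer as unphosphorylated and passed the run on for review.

Most people would first add more phosphoantibody, but that is unlikely to reach a buried site. A trimer that withstands SDS may conceal one epitope and present another. She should dismantle it by lengthy incubation in reducing 2× SDS loading buffer, exploring 5–60 minutes at 95°C, then dilute or exchange it into instrument-compatible buffer. Using the earliest point at which a monomer peak largely replaces the trimer, she should repeat both antibodies alongside the original preparation and a phosphorylated control. Masking is unproven in capillaries, and this comparison tests for it.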